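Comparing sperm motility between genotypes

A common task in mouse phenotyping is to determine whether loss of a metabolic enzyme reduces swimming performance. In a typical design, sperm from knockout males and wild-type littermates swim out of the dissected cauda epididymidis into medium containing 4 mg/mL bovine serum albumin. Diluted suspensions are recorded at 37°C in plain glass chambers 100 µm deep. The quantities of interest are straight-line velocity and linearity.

The source of the cells determines whether plain glass is suitable. Ejaculated mouse sperm, including those retrieved from the uterus, often become fastened to glass by the head even when albumin is present, probably because accessory gland secretions alter their surface. They then register as poor swimmers, and measuring them requires a nonadhesive coating verified with fresh ejaculates.

Here the sperm come directly from the epididymis and have never met those secretions. In albumin, usually fewer than one in ten will adhere. The ordinary chamber is therefore appropriate, and no coating is needed.

Allow every sample the same swim-out time, dilute it until paths seldom cross, and record several fields with identical camera and tracking settings. Review the clips for tracking errors as usual. For each motile cell, divide the distance from start to finish by elapsed time to obtain straight-line velocity. Divide this by curvilinear velocity to obtain linearity. Average within each male and compare genotypes with the animal as the replicate. A consistent reduction in the knockouts can be read as impaired swimming.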